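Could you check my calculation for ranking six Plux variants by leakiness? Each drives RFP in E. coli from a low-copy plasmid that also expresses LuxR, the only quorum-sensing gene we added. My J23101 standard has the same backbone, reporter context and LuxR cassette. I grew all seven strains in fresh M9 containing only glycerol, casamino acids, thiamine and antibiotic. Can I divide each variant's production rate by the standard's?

Yes, go ahead. A matched J23101 reference becomes a concern when its cells have both LuxR and the inducer AHL, which together can repress it and inflate the ratios. Your medium contains no AHL and your cells have no synthase to make it, so that cause is absent. Sharing the LuxR cassette usefully matches the burden.

Subtract backgrounds, average S = (dF/dt)/OD over exponential growth, and rank the variants by S(variant)/S(J23101). Report these values as Relative Promoter Units, noting that the reference had LuxR without AHL.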